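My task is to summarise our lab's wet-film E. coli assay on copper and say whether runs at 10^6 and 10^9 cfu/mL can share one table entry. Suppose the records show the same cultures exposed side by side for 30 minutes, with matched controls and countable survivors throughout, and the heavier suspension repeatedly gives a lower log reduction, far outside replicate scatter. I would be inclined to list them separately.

Ordinarily I'd hesitate to assume that crowding protects. Wet E. coli on copper metal shows no detectable decline in half-hour log kill across roughly 10^5 to 10^9 cfu/mL, which makes denser inocula useful when survivors are scarce. I'd suspect broth growth or shorter contact, since both lessen killing.

But labs differ on this, so a direct local comparison decides, and these records would be exactly that. Cultures and timing match, and log10(control count / copper count) rests on real counts. I'll treat density as protective in our assay and keep two entries.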